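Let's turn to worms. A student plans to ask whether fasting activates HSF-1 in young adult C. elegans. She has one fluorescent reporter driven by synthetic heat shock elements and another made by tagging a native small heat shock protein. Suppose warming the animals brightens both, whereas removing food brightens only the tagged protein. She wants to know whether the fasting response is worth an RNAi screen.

She should not drop it just because the synthetic reporter stays dark. Warming showed that this reporter detects heat, which does not qualify it for fasting.

The warning comes from budding yeast. In strain BY4741, peroxide can induce a synthetic reporter while tagged native targets hardly change, and, on thinner evidence, glucose starvation can favor the tagged targets. The cause is unsettled, and results are mixed across labs. In worms it is a possibility that she must check.

I would have her test both reporters in three wild-type populations of the intended age, with fed controls, heat and two levels of food restriction, read early and late.

Now, might the dark reporter be right? Certainly, since something besides HSF-1 could raise that protein. The first things to try are measuring its mRNA and mutating its promoter's heat shock elements. If the mutation makes no difference, she should not credit HSF-1.

Unless both reporters detect fasting under the same conditions, she should screen with the responsive one and treat HSF-1 dependence as a separate question.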